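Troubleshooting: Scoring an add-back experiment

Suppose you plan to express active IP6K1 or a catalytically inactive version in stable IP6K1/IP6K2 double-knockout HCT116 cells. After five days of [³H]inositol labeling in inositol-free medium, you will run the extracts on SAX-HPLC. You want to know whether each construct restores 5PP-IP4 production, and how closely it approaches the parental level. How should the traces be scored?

**Likely difficulty.** A peak at the 5PP-IP4 position does not by itself demonstrate rescue. The double knockout already has a reduced peak there, despite having no detectable IP7 or IP8. This points to a co-eluting compound, probably an IP5 isomer, whose identity remains open. Scoring against zero could therefore make an inactive construct appear partly active.

**Procedure.**

1. Label empty-vector double-knockout cells and parental cells alongside the add-back lines. These are the comparisons on which the result most depends. The empty-vector cells should lack detectable IP7 and IP8 while keeping parental amounts of IP6 and the major IP5.

2. Run radiolabeled 5PP-IP4 and I(2,3,4,5,6)P5 on your own system, since the pattern need not carry over between columns and gradients. Continue once the standards resolve and each coincides with a separate minor sample peak.

3. Give each peak its own integration window. The one matching I(2,3,4,5,6)P5 is elevated in the knockout, so merging them obscures the loss you are trying to rescue. Separate windows do not remove the remnant from the 5PP-IP4 position.

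4. Divide the counts by lipid counts, then by the parental value. For the 5PP-IP4-matching peak, call the empty-vector result R and the add-back result A.

5. Take 1 − R as the net IP6K-dependent share of the parental peak. The fraction of that signal restored is (A − R)/(1 − R). If the empty-vector peak is at baseline, use the whole peak as 5PP-IP4.

**Interpretation.** These differences measure 5PP-IP4 itself only if the remnant stays constant among the lines. That cannot be taken for granted when the adjacent IP5 responds to IP6K loss. Score a construct as restoring IP6K-dependent signal only when it reproducibly exceeds the empty-vector value, and describe the signal left in the empty-vector cells as unidentified.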